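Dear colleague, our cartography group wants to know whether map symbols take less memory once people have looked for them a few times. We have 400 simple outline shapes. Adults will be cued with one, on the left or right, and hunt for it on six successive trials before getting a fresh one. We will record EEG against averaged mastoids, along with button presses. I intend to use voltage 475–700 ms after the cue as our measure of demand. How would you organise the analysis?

I would give that job to response time, accuracy and contralateral delay activity (CDA), which indexes visual working memory storage. Calculate CDA as contralateral minus ipsilateral voltage at PO7/8 and P7/8, from 300 to 1000 ms.

Your proposed measure depends on the cue. With Landolt Cs, it declines over repetitions, as a late positive component usually does. With object photographs, it is generally negative and rises, even though adults perform better and their CDA falls. Large pools of simple shapes are untested, so presume neither pattern.

First look at polarity at Fz, Cz and Pz, and at scalp maps, to see whether your symbols evoke the familiar positivity. Subtract a 200 ms pre-cue baseline. Then average 200–250 ms at Cz (N2), 350–450 ms (N400) and 475–700 ms at Cz separately, so that earlier repetition effects remain visible. Group every measure by presentations 1, 2, 3–4 and 5–6.

Describe any late rise as a voltage change, and conclude that repeated symbols need less working memory if CDA shrinks as performance improves.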